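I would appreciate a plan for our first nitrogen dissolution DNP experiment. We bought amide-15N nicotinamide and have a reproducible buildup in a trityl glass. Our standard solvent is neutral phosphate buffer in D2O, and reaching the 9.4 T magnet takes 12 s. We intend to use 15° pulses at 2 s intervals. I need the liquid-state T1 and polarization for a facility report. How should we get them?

The routine approach is to dissolve in neutral deuterated buffer and move quickly, and its weakness is that some nitrogens relax far faster between magnets than inside them. Ring-15N nicotinamide is such a case. It arrives with almost nothing at neutral pH, even in D2O. Its lifetime keeps increasing long past its pKa of 3.35, so it should travel in ordinary water at pH 12–13, needing no protective additive or transfer magnet. For that label, D2O in base can actually reduce T1 and polarization.

Your label is on the amide, however. The suspected cause, proton exchange at the ring nitrogen, concerns a different atom. The amide signal survives neutral transfer in D2O, and replacing its attached protons with deuterons slows its relaxation. Go ahead with your standard solvent.

1. Polarize to the usual plateau and record the solid-state signal, so that you can compare runs.
2. Dissolve in your neutral D2O buffer. Keep the lines free of ordinary water, which would put protons back on the amide.
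3. Transfer promptly, note the actual delay, and begin acquiring at once. Center the spectral window on the amide region, near 100 ppm on the liquid ammonia scale.
4. Fit the integrals to an exponential to get T1obs. Calculate 1/T1 = 1/T1obs + ln(cos α)/TR. For α = 15° and TR = 2 s, this subtracts about 0.017 per second.
5. Record a thermal reference on the same sample, allowing at least five T1 between scans. Divide the first hyperpolarized integral by the thermal integral per scan, correcting for gain and flip angle. Multiply by the thermal polarization, about 3.3 × 10⁻⁶ at 9.4 T and room temperature.

Information on nicotinamide transfer is still scarce, and laboratories do not all agree. Repeat once with a longer delay to see how much your own route costs, and report polarization together with the transfer time.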